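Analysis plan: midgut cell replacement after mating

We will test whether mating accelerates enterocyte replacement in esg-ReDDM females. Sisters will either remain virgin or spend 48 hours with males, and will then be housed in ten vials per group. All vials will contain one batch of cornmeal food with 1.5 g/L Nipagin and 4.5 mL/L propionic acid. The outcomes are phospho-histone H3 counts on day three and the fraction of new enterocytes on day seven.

The usual analysis treats virgins as a resting baseline because both groups receive identical food. However, virgin vials can develop microbial slime despite these preservatives, probably because no larvae churn the surface. Microbial stress stimulates intestinal stem cells, so the mating effect can shrink, vanish or reverse. Replication cannot remove a bias shared by most control vials.

We will therefore pilot virgins at the planned density, temperature and transfer interval, inspecting daily for glossy or sticky film. If it appears, both groups will receive 3 g/L Nipagin, with matched solvent, and fresh vials every one or two days. This dose rests on practical experience, so we will confirm clean surfaces and normal survival and egg laying.

Surfaces will be scored at every transfer. Slimy vials will be excluded, with exclusions reported by group. We will present absolute values and the mated/virgin ratio, using vials as replicates.

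We will conclude that mating has no appreciable effect only if virgins on clean food show little renewal and the confidence interval excludes a meaningful change.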